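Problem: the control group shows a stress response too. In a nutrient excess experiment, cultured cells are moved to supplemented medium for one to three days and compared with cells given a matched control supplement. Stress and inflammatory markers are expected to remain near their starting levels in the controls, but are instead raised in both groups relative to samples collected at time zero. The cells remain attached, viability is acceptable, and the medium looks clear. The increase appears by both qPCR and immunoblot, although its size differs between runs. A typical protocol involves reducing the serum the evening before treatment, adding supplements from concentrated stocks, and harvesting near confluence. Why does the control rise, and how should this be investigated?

The control most likely rises because of the culture conditions both groups share. Serum reduction is the first suspect, since time-zero cells have had only one night of it, while harvested cells have had up to three more days. Next comes crowding, with nutrient depletion and acidification, which would also explain the variation between runs. Third is the supplement itself: mannitol or L-glucose adds osmotic load, while BSA can carry endotoxin and solvents can cause stress. Agreement between qPCR and immunoblot makes a measurement artifact unlikely.

One experiment should separate these. Compare normal serum without supplement, reduced serum without supplement, and reduced serum with control supplement, each at the usual and half the usual seeding density. Give all wells identical medium changes, and collect at zero, 6, 24 and 72 hours. Two or three of the most responsive transcripts are enough for the first pass.

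A rise with reduced serum alone calls for a gentler reduction, such as 2% instead of 0.5%, or none at all. A late rise mainly in dense wells calls for daily feeding and seeding to finish at 70 to 80% confluence. If only supplemented wells rise, check the final osmolality and pH, make fresh stocks with low-endotoxin reagents, and keep solvent at or below 0.1%. An early spike everywhere that then fades points to handling, so use warm, equilibrated medium and minimize time outside the incubator.

If every condition stays high, test for mycoplasma, which leaves the medium clear, then try an early-passage vial and another serum lot. Check evaporation too, and fill the outer wells with PBS during long incubations.

Some drift may remain, and that is acceptable. The treatment effect should be measured against the matched control harvested at the same time, within each run, with time zero serving only to show drift. Include a positive control, such as TNF for inflammatory markers, to confirm that the raised baseline still leaves room for a response.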